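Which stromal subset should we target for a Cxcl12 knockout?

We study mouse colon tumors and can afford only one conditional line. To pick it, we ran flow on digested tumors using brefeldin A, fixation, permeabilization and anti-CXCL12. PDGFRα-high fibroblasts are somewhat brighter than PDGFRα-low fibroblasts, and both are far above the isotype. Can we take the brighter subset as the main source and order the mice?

Hold the order until you have a surface-only stain and transcript data for both subsets. Secreted CXCL12 sticks to receptors and heparan sulfate, and staining permeabilized cells counts that external protein along with whatever is inside. Brefeldin A will not clear it, and an isotype will not flag it, since the antibody is binding its true target. Capture can account for more than half of a subset's signal even after digestion, which could reverse your ranking.

1. Prepare fresh tumors with brefeldin A in the digest and the following incubation, totaling about four hours.
2. Make two tubes per tumor. In tube S, stain intact cells on ice, wash, and then fix and permeabilize. In tube T, add the CXCL12 antibody after permeabilization. Hold the antibody, its concentration and the cytometer settings constant, and run a background control for each tube.
3. Take background-subtracted medians for each subset in each tumor. T − S estimates internal protein, and S/T estimates the share on the surface. Base your ranking on T − S.
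4. Test that estimate in another tube by blocking the intact cells with unlabeled antibody of the same clone before the internal stain. Fixation affects staining, and neither the subtraction nor this check is a validated correction.
5. Sort both subsets for Cxcl12 qPCR, or use single-cell RNA sequencing or in situ hybridization. Internal protein alone could reflect uptake.
6. Assess other compartments too, including endothelial and tumor cells, before calling any fibroblast the main source.

Target a population whose internal protein and transcript both support production. One with mainly surface staining and little RNA is probably capturing CXCL12, though it may still make some, and that pattern will not tell you where its supply originates.

Unequal capture has not been established widely across tissues, so S/T in your own tumors is the number to watch. If it is near zero in both subsets, surface binding has done little to your original comparison.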